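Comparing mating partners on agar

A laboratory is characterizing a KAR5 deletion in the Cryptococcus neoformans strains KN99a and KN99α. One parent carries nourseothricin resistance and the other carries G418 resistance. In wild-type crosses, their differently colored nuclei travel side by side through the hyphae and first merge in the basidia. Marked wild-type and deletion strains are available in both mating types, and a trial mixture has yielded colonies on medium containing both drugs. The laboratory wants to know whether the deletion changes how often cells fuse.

An analyst who borrowed an outgrowth correction from the sister species would overstate fusion here by three- to fourfold. In C. deneoformans, nuclei often unite shortly after cells do, and fusion products deprived of Kar5 yield fewer colonies. Counts then fall without any failure of cell fusion, and a separate microscopic measurement is needed.

The deciding observation in the present case is that the nuclei remain apart until the basidium. A newly fused cell normally grows without karyogamy, so blocking that event is not expected to hinder its recovery. The standard plate assay is appropriate.

1. Grow the parents under matching conditions, wash them, and adjust them to equal cell densities.

2. Mix equal volumes to prepare a wild-type cross, both crosses with one mutant parent, and a cross with two mutant parents. Spot these on the same batch of mating medium, along with each parent alone.

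3. Incubate all spots in the dark at room temperature for the same period, such as 24 hours.

4. Resuspend each spot and spread the usual dilution series on double-drug and nonselective plates. The mutant crosses need no extra inoculum. The unmixed parents should give no colonies under double selection.

5. Correct the counts for dilution and plated volume, then divide double-resistant colonies by total colonies for each cross.

6. Divide each mutant frequency by the wild-type frequency from the same day. Repeat with independent cultures and report the ratios with their variation.

A ratio near one, which is the expected outcome, means that the deletion has no detectable effect on cell fusion. It does not establish that later sporulation is normal. The connection between karyogamy timing and recovery is known from only two species and few backgrounds, so nuclear behavior is worth checking in an unfamiliar isolate. For these strains, that information is already in hand.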